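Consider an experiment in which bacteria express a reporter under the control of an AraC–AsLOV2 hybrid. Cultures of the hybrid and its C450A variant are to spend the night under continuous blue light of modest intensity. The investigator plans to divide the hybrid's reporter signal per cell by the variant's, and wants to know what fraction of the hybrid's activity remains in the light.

Write each illuminated signal as L = D × g × s. Here D is that strain's dark signal, g is any general effect of illumination on cells and reporter, taken to be shared, and s is the fraction of regulator activity remaining.

For hybrid h and mutant m, the planned ratio is then

Lh/Lm = (Dh/Dm) × (sh/sm).

Reading this as sh assumes equal dark signals and sm = 1. Yet in E. coli, the C450A hybrid switches off under 16 hours of blue light at around 6 W/m². With sm small, the ratio can approach one even when the hybrid switches strongly.

The missing terms must therefore be measured. Grow both strains and insert-free AraC at the actual intensity for the full duration, each beside a foil-wrapped duplicate that supplies D. The insert-free protein has no switch, so its L/D gives g. For either hybrid,

s = (L/D)/g.

The mutant qualifies as a light-insensitive control only if its measured s stays at one. For this overnight exposure, abandon the mutant denominator and report sh = (Lh/Dh)/g.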